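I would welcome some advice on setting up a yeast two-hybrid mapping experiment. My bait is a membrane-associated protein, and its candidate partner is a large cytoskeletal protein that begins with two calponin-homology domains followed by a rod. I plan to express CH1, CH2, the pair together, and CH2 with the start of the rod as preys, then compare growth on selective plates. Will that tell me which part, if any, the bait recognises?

Add one more prey, starting just after the first helix of CH2 and otherwise identical to your CH2-plus-rod construct. A fragment cut neatly between domains can carry an element that suppresses its signal, so poor growth across your panel could make you dismiss a real partner. This happens with βII-spectrin against a LexA paralemmin-1 bait, where removing CH1 gives a weak signal and removing that helix too gives a strong one. The benefit is unproven for other pairs, but it costs only one clone.

Locate the helix using a structure or a predicted model. Test the matched preys against your bait and the empty bait vector, blot for their levels, and rank growth on a 3-aminotriazole series if your reporter is HIS3.

If the cut prey grows with empty vector, discard it. If the intact prey is scarce, improve its expression before blaming the helix. If the two behave alike, keep the whole domain. If only the cut prey is strong at similar levels, map with it and seek confirmation using intact protein.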